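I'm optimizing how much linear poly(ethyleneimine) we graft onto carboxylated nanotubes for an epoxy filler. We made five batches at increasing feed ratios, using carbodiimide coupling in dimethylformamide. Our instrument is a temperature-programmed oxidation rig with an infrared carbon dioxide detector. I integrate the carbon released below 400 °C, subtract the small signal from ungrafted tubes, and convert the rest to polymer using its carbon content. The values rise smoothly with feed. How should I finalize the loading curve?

Build the curve from nitrogen content instead. Your detector cannot tell polymer carbon from tube carbon, and polyamine-coated tubes seem to oxidize in the same window as their coating. Ungrafted tubes stay intact there, so subtracting them removes too little. Loadings could be severalfold too high and still rise smoothly.

First, wash every batch exhaustively and dry it. Free polymer, dimethylformamide, carbodiimide and its urea by-product all contain nitrogen. Tubes taken through the coupling without polymer will show whether reagent nitrogen persists.

Next, request replicate CHN measurements on the five batches, the carboxylated tubes and the very polymer you grafted. For each batch, use the nitrogen mass percentages to compute:

Loading in wt% = 100 × (N_batch − N_tubes)/(N_polymer − N_tubes).

This assumes grafting barely changes the polymer's composition. Make sure the lowest batch's nitrogen gain stands clear of the scatter.

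Finally, plot your oxidation estimates beside these loadings. The case for early burning is indirect and rests on few materials, but a large surplus would suggest it in yours. You can also check the loadings by subtracting the polymer recovered in the supernatant and washes from the feed.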